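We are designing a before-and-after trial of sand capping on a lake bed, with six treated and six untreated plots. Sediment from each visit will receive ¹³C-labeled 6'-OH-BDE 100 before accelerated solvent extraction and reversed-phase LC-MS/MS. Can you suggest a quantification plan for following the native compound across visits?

Your design leaves the analytical behavior unchanged. In sediment handled this way, native and labeled compound each produce an additional, slightly earlier peak, whose signal a single window misses. Although this is known only from practice in one laboratory, make summing your default.

Find both peaks in every injection's labeled channel. Calculate (native earlier + native parent)/(labeled earlier + labeled parent) for samples and calibrants alike. Expect relative recovery near half even so. Extract spiked blank sediment with each visit's batch, and report its recovery alongside the plot concentrations.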